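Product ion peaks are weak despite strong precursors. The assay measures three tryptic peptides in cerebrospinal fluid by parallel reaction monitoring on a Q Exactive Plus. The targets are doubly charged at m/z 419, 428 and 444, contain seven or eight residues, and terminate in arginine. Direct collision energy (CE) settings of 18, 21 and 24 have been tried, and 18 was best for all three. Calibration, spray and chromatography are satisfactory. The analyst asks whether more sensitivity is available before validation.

The winning setting was the lowest one tried, and all three targets are short, doubly charged peptides ending in arginine. Together, these facts suggest that the entire series lay above the optimum. On this instrument, such peptides generally yield the most fragment signal at CE 10-12.

A series centered on 21 follows naturally from the standard normalized collision energy (NCE) of 27, using CE ≈ NCE × (m/z ÷ 500) × 0.9. However, that is around double what these precursors tend to need, and 18 is still well above it. Their mobile proton probably allows such easy cleavage that additional energy just breaks up the ions being measured.

Correct the settings as follows.

1. Restart at CE 10, which is the floor on a Q Exactive Plus. Continue with 12, 14 and onward, one value per injection, until the loss of signal is unmistakable.
2. Graph area against CE for the ten or so most intense fragments and for their sum. A steady decline from 10 does not indicate a fault. Document the maximum as lying at the instrument limit, because the real optimum may be out of reach below it.
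3. Evaluate NCE, if required, through separate injections. Calculated equivalents are not a dependable substitute.
4. Look for interference in digested cerebrospinal fluid, including on the largest peaks. Quantify with a clean fragment and reset CE according to its individual response, provided the qualifiers still support ion ratio checks.
5. Before validation, compare the chosen values with NCE 27 using three injections of each.

The 10-12 guideline comes from limited experience on one instrument, so accept a higher optimum if the measurements show one. It does not cover triply charged ions and has not been established for lysine-terminated peptides, modified peptides or other instruments.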